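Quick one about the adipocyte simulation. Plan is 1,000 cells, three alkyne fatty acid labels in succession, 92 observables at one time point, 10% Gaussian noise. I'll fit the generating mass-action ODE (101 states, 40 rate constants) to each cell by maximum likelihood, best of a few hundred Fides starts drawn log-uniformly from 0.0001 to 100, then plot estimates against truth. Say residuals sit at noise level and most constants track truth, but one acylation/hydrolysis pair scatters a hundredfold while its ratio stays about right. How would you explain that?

That pair is practically non-identifiable: your data fix its ratio but not its absolute speed. Most likely acylation and hydrolysis equilibrate quickly relative to the labelling windows, so scaling both together changes your single snapshot by less than the 10% noise.

Local minima could also scatter estimates, but trapped fits should generally leave excess residuals. Yours reach noise level after hundreds of starts and recover the ratio and most other constants, which points to a flat likelihood valley that more starts won't narrow. Report the ratio as the identifiable quantity. If you need both rates, simulate sampling soon after a label switch, before those pools equilibrate.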